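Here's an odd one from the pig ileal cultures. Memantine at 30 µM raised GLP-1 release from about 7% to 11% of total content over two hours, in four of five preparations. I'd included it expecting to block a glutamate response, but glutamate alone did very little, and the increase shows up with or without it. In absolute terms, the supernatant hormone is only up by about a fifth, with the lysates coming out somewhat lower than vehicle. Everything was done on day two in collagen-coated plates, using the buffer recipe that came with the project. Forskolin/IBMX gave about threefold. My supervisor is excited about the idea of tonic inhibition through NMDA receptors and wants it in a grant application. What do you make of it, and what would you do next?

I suspect the percentage mostly reflects a shrinking denominator. Your numbers imply that total GLP-1 fell by about a quarter, which secretion alone wouldn't cause. Cell loss or poorer recovery is likelier, and 30 µM memantine also has off-target effects.

1. Plot absolute supernatant, lysate and total GLP-1 for all five preparations.
2. Check the buffer. NMDA recipes often omit magnesium, which may loosen crypts, though that alone wouldn't explain a difference from vehicle. Wash and stimulate with 1.2 mM, using less only if spare wells stay attached.
3. Repeat with 1 to 30 µM memantine, checking LDH, lysate protein and attachment. Pellet and assay any floating cells.
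4. Spike memantine into standards and vehicle lysate to exclude interference.
5. Test NMDA plus 10 µM glycine, remembering that magnesium block can mask a response.
6. Try 50 µM D-AP5 and 10 µM MK-801, piloting 10 and 300 µM glycine.

If both antagonists raise absolute secretion with total content preserved, it belongs in the grant. Until then, I'd call it an unexplained observation.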